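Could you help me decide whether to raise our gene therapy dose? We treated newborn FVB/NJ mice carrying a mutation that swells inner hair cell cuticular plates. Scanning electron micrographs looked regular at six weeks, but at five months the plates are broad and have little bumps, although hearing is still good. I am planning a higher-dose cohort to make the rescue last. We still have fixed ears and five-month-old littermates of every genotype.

First establish whether the rescue has faded. Healthy FVB/NJ mice can develop enlarged, knobbed plates by around four months, so even a fully rescued cell might lose its six-week appearance.

1. Image your five-month wild types beside treated and untreated mutants, keeping cochlear location and tilt constant. This comparison matters most. The normal change has been described in a single colony, and you need to know what yours does.

2. Define successful rescue from those wild types, measuring apical area and noting knobs separately.

3. Cut radial sections from all three groups for transmission electron microscopy, since their surfaces may be hard to tell apart. Continuous, evenly dense plates favor lasting rescue. Discontinuous plates, or plates displaced sideways with the apex bulging into the scala media, favor relapse.

4. Score bundles separately, and do not let hearing settle the plate question. Mice can hear well with swollen plates.

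If treated cells match same-age wild types inside and out, the bumps give you no reason to increase the dose. If their interiors are disrupted, testing another dose is reasonable.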